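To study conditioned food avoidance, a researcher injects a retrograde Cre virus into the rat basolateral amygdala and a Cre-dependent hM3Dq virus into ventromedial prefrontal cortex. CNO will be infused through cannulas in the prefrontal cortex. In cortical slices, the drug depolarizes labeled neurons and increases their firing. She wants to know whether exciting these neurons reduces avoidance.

The site of drug delivery determines which validation is needed. When CNO is applied to axon terminals, hM3Dq can reduce evoked transmission even though it excites cell bodies. Evidence for that effect is limited and mixed across laboratories, so anyone treating terminals should check the direction by recording evoked currents at their own synapse.

Here the cannulas sit in the cortex, where the drug acts on cell bodies. The concern about terminal delivery does not apply, and the firing measurements already support the intended manipulation. She can proceed with the usual design.

She should assign hM3Dq and reporter-only rats to CNO or vehicle, measure avoidance, and test the interaction between receptor expression and treatment. Recording locomotion will help separate altered avoidance from altered movement. Afterward, she should verify expression and cannula placement.

An effect specific to CNO in hM3Dq animals can be attributed to exciting amygdala-projecting prefrontal neurons. Because these cells may send collaterals elsewhere, her conclusion should concern the neurons as a population and not their amygdala synapses alone.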